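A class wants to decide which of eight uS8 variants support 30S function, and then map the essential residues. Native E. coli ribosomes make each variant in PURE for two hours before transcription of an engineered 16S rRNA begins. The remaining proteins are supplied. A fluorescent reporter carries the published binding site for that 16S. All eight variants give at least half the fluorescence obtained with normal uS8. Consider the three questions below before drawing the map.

A hasty map would mark every substitution as tolerated, although native ribosomes might be producing much of the light.

Question 1: What must be measured first?

Answer: Assay this reporter and an ordinary one with each subunit type separately, alongside a blank without 16S. Divide native output on this reporter by native output on the ordinary one to obtain leak. Divide engineered by native output on this reporter to obtain discrimination. Labs disagree, with leak ranging from undetectable to around 10%, so check it yourself.

Question 2: What could replace a leaky pair?

Answer: One option is to complement the standard strong Shine–Dalgarno sequence and its 16S partner, keeping them antiparallel and correctly spaced from the start codon. Add bS1 and retest, looking for better discrimination and leak near background, roughly 2%.

Question 3: Can the map be trusted if new subunits also translate the uS8 message?

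Answer: Yes, provided native ribosomes ignore the reporter. Confirm background signal without the 16S template, then compare each variant with a reaction lacking the uS8 template.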